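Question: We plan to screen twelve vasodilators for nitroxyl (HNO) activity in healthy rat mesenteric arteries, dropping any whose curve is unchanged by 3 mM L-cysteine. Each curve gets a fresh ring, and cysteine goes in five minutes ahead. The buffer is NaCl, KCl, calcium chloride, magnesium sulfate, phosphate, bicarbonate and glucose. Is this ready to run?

Best answer: Tolerance from repeated dosing would be the common concern, but fresh rings dispose of it.

What troubles me is rejecting candidates on a test that never has to detect a known positive. If background chemistry diverts the target into an active form that escapes capture, real hits look exactly like misses.

Your buffer lacks a metal chelator. Under those conditions cysteine, at your dose and timing, can fail against even the established HNO donor Angeli's salt, probably because trace copper turns HNO into nitric oxide. You could discard every good compound.

Add EDTA, which restores inhibition, at about 26 µM throughout. Run Angeli's salt with and without cysteine alongside the candidates, and don't borrow validation from diseased arteries. Drop nothing unless that control is inhibited. Advance any compound whose curve moves right or plateaus lower, but call it a provisional hit, since cysteine can inhibit sulfide donors too.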